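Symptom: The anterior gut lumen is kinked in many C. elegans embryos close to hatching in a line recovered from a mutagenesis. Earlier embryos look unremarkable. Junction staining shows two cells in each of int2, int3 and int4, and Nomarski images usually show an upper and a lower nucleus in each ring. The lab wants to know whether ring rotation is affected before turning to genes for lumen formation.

Failed rotation remains a likely cause, and the kink supports it. Normal cell counts do not demonstrate turning. Neither do dorsal and ventral nuclei, which can occupy cells that are still left and right, hiding even a defect present in nearly every embryo.

To test this, label intestinal membranes and all membranes in contrasting colours. Acquire confocal stacks between 395 and 440 minutes and view each ring in cross-section. The ventral neurons mark the lower midline, and the hypodermis between the dorsal muscle quadrants marks the upper one.

Inspect the two borders where the partner cells meet. If they lie near these marks, the ring has not rotated. Accept rotation only when both have moved the same way, giving one dorsal and one ventral cell. Dorsal interdigitation alone does not count.

A backward turn also gives a dorsal/ventral pair, so track the right cell at eight-minute intervals from before 340 minutes. It should travel over the top. Run stage-matched wild type alongside unc-6, whose int3 and int4 should almost always fail.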